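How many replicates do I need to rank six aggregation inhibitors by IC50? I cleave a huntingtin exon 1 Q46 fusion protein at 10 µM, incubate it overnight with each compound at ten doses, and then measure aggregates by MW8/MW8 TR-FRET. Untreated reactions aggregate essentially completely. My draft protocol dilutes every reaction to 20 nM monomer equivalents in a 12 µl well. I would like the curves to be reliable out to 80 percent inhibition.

Replicates will not rescue that dilution. This assay detects aggregates only above roughly 40 nM, so even your untreated wells would probably read as blank, leaving no curve to fit. Dilute sixfold and mix 6 µl with 6 µl antibody mix containing 2 ng MW8-terbium and 20 ng MW8-d2. That gives about 830 nM, with about 170 nM aggregate remaining at 80 percent inhibition. The limit is approximate, so titrate an untreated reaction twofold to confirm a proportional response across that range. Then choose your replicate number from the scatter you see there.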